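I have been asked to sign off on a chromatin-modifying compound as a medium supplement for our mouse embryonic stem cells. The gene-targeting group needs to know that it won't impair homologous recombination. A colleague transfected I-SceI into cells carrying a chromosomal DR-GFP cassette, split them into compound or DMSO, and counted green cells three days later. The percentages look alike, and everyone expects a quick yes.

Every well that got the compound also got the nuclease. I therefore can't tell how much GFP came from repairing I-SceI cuts. If the compound lights up the cassette by itself, those cells could replace the ones lost to inhibition, and repeats would reproduce the same false reassurance. Evidence for such effects is narrow, so I'll test for one here.

I need compound and DMSO, each with and without I-SceI, at the same dose for three days. If the uncut wells match, my colleague's comparison stands. If the compound adds appreciable background relative to the induced signal, I'll call the result confounded. Subtraction would be rough, since the signals may not add.

In that case I'll pretreat cells lacking the cassette for two hours and transfect a pre-cut, non-replicating recombination reporter plus a transfection marker, with intact reporter in parallel for each treatment. At 24 hours I'll check the cell cycle and compare marker-normalized cut-to-intact signal ratios. A drop would argue against the supplement, although plasmids cannot prove what happens at chromosomal breaks.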